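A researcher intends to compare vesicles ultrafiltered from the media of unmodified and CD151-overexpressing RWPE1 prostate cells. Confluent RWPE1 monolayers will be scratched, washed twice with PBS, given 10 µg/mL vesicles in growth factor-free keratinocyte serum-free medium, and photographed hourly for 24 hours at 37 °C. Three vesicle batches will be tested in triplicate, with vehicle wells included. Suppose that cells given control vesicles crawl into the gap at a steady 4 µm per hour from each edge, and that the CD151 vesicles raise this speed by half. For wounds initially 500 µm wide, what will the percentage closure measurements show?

I'll start with the geometry. Two edges moving at 4 µm per hour cover 192 µm in 24 hours, and at 6 µm per hour they cover 288 µm. Neither closes a 500 µm gap, so there is no ceiling to hide the difference.

What else differs between the groups? Ultrafiltration can retain medium proteins along with vesicles, and vehicle wells lack those, so I wouldn't expect them to cancel against vehicle. But both vesicle preparations come from the same parent line by the same method, so that background should be largely shared, and the stated speeds already include its effect.

Starting width doesn't cancel in a percentage either, since narrower wounds appear to close faster. However, control wounds would need to be about 333 µm wide to erase this effect, far beyond likely systematic variation around 500 µm. Proliferation might add some coverage, but I expect little over one day without growth factors.

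So I expect closure to rise roughly linearly, at 1.6 percentage points per hour with control vesicles and 2.4 with CD151 vesicles. That gives about 19% versus 29% at 12 hours and 38% versus 58% at 24 hours, faithfully showing the 1.5-fold increase in speed.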